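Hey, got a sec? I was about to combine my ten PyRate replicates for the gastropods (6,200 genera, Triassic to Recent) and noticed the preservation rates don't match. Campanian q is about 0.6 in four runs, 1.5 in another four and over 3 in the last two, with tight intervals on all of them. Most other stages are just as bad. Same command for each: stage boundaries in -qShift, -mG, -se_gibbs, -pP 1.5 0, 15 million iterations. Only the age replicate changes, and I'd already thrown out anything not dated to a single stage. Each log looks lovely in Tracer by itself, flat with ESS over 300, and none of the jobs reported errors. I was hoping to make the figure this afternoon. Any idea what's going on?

Don't combine them yet. My best bet is false convergence from using -mG with -se_gibbs. On large datasets that pairing can leave each chain looking stable at different preservation rates, probably through poor mixing. Redrawing ages within stages shouldn't produce three tight clusters, and pooling would disguise them as dating uncertainty. A good ESS only shows mixing within the region a chain has visited.

Plot mean q by stage on a log axis, one line per run. Parallel lines, with alpha and the likelihood falling into the same groups, would support this. If they aren't parallel, also check that every job read the same stage file and used the same PyRate version.

Then rerun without -mG, keeping -se_gibbs, and check that q agrees stage by stage before pooling. To test the diagnosis, run one age replicate with several seeds, with and without -mG. Disagreement on identical data confirms a convergence problem. Longer chains are unlikely to help in any practical time.

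Report that you've left out preservation variation among genera. If that matters to your question, try -mG without -se_gibbs on a smaller subset.

This afternoon, plot origination and extinction separately for the three groups. If they agree, you can show them overlaid as a provisional figure, but you can't tell which group, if any, has the right q. Hold back preservation rates and the final curves until the reruns match.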